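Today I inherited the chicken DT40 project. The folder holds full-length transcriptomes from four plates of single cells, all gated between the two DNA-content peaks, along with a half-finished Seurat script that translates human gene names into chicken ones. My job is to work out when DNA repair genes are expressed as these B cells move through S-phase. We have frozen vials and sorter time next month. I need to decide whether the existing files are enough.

What I lack is an independent measure of how far each cell has got. The script cannot supply it. Seurat calls anything with two negative scores G1, and its coarsely matched control genes do not guarantee scores centered on zero. I therefore cannot assume that only a quarter will land there. In mouse stem cells, most of an S-phase sample can, leaving a few early cells as S and a few late ones as G2/M. Translating names will not make human tumor markers suit DT40.

I do not know whether chicken cells behave that way, as the evidence is narrow and does not separate species from cell type. I will count the labels to find out, but a large G1 class will not make me drop cells or doubt the gate. Nor will I borrow mouse progression markers, which may not carry over.

So I need that sorter slot. I will collect cells throughout S, plus G1 references, and lyse them individually with carboxylic acid magnetic beads. The supernatant goes to full-length RNA-seq. The bead-bound DNA gets amplified and sequenced to about four million reads per cell.

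I will count reads in 40–80 kb bins, going wider if they are sparse, correct against the references, and run a two-state hidden Markov model. Each cell's score will be 100 × replicated bins / analyzed bins. I will leave out blacklisted regions, abnormal chromosomes and the sex chromosomes, here Z and W, and use cells between 10% and 90%.

Next I will fit generalized additive models of log expression on that score, accepting genes at a 0.05 false discovery rate with at least 1 TPM in a fifth or more of cells. Their diffusion map must track replication, and Plk1 should increase along it in the inherited plates. Only then will I plot the repair genes.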